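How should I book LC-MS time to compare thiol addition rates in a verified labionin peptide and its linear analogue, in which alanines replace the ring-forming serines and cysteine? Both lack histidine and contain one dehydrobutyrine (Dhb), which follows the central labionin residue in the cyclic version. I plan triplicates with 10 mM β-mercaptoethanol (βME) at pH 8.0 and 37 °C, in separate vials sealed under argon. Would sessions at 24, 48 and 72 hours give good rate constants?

Air oxidation of the thiol is the usual objection to a three-day run, and your sealed argon vials deal with it. The schedule, however, assumes that a slow group stays slow once a ring closes around it. Closure can deform the group toward its product's geometry and speed it up, in which case sampling designed for the open chain misses the whole rise.

Your cyclic peptide could be essentially used up before the first session. Three points on a plateau would give no usable rate, and forcing a fit would underestimate it. You might even dismiss the early conversion as contamination with dehydroalanine.

Dhb in this position can be strongly activated by labionin formation, quaternary neighbour notwithstanding, and local distortion is probably why. Only one scaffold supports the numbers, but a half-life of around two hours is a sensible planning figure. Expect nothing detectable from the linear analogue over five hours.

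Book one day, and measure your triplicates at one and five hours. Use about 10 µM peptide in 20 mM Tris, keeping your thiol concentration, pH and temperature. From the +78.01 Da peak, calculate f = adduct/(adduct + unreacted), assuming similar ionization, and then k = −ln(1 − f)/t. Check that the two times give similar values, likely near 0.3 to 0.5 per hour for the cyclic peptide. If the linear one stays blank, report an upper limit for its rate.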